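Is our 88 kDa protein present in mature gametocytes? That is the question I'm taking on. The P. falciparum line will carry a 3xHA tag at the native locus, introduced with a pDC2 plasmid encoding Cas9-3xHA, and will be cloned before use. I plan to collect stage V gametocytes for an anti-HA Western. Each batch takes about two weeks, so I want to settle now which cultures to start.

Most people would grow the tagged clone and its parent, then accept a band of about the right size that only the clone shows. That can't separate my protein from the other HA-tagged protein this line will receive. Cas9-3xHA can stay expressed after selection, and in schizonts it runs as two bands, at roughly 168 and 95 kDa, neither of which is in the parent.

It isn't established whether the bands survive cloning, or where the smaller one runs in gametocytes. So I can't rely on cloning, or on a gap of 7 kDa on paper.

I need gametocytes from a line carrying the same Cas9 and no other HA tag. I'll load them beside the parent and my clone, photograph the membrane from top to bottom, and require the 168 kDa band in that control before interpreting anything. Only a band missing from both controls will count as our protein, and for an overlap I'll try a longer gel run first. I'll therefore start three cultures on the same day and harvest them all at stage V.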